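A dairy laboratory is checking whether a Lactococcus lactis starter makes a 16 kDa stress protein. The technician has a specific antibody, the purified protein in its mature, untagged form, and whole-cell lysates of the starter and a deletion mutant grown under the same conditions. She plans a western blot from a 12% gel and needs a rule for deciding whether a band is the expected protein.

How far a protein moves in an SDS gel can depend on what else is in the well, and lysate can slow a small one.

Question 1: Which band should the starter's band match?

It should match purified protein mixed into mutant lysate. Requiring a match to pure protein could fail a good starter, because only the starter's protein would be running amid cell material.

Question 2: How should she set up and read her first blot?

She adds standard to some mutant lysate before sample buffer, aiming for the starter's band intensity. She loads standard alone, supplemented mutant, starter and unsupplemented mutant, keeping cell equivalents equal across the lysates. She accepts a band that is level with the supplemented lane's band and absent from the unsupplemented lane, even if it lies somewhat above the standard alone.

Question 3: How large an offset should she expect?

No figure can be assumed, since the evidence is limited to a different protein in one gel system. She measures the gap between her two standard lanes, which may be zero, and sets her tolerance from repeat runs.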